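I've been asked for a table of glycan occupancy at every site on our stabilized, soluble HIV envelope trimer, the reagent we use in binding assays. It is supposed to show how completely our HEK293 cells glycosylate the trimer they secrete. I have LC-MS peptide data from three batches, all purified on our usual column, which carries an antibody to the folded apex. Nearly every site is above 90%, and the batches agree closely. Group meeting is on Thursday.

Before I fill this in, which molecules is it about? If we cared about the purified reagent, these numbers would do. But the request covers all secreted trimer, and the instrument only saw what the apex antibody held on to.

Could I keep the gp41 sites, since they are far from the apex? No. The antibody selects whole molecules, and those can differ from the rest anywhere. Missing glycans might go along with folding defects that weaken binding, though that is unproven. Even a remote site can read about 20 percentage points too high, or more, so my 10% vacancy might really be 30%. All three batches would share that error.

What I need is trimer collected through a tag. I'll express a His-tagged version in at least two independent productions and split each harvest between the apex column and nickel resin. Nickel also catches monomers and dimers, so that portion goes through size exclusion, and I keep the trimer peak. A native gel will check its size, although it can't establish native folding.

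Both portions then get identical digestion and analysis. Occupancy at each site is glycosylated signal / (glycosylated + unglycosylated signal). I'll set each site's difference between routes against its variation between productions. An average over sites would bury the few that move. The tag-purified values go in the table as the estimate for secreted trimer, with the route on every figure.

The evidence for this bias is narrow, so I can't predict our affected sites or subtract a fixed amount. I can check it by measuring trimers in the antibody flow-through. If f is the fraction of trimers captured, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

Thursday's slide will say, "These values describe antibody-purified trimer. Vacancy across all secreted trimer may be substantially higher."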